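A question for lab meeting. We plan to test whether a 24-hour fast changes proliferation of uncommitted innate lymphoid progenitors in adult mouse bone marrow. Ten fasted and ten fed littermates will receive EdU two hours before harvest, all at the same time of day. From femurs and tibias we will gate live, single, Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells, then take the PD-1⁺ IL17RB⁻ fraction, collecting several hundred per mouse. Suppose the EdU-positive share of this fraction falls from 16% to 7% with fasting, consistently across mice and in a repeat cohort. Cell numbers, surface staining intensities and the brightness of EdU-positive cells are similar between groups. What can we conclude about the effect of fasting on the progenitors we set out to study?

A two-hour EdU pulse marks cells that make DNA while the label is available, so the signal depends on delivery and nucleotide handling as well as cycling. Fasting could alter both. However, poorer labeling should dim the positive cells and push some below threshold, and yours are equally bright. That makes a labeling artifact an unlikely explanation for losing over half of them.

Next comes the question of who is in the gate. Marrow contains many ILC2-lineage cells that share CD127 and α4β7, and their behavior could dominate a broad progenitor gate. You have excluded ST2 and IL17RB and required PD-1, which should remove those cells and their early committed precursors. What remains fits progenitors that have entered the innate lymphoid lineage without yet choosing a subset, which I take to be your meaning of uncommitted.

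Memory T cells can also carry CD127 and PD-1, but an ordinary lineage cocktail removes them. Diluting 16% to 7% with resting intruders would also require the population to more than double, or many residents to be replaced. Similar counts and staining argue against both that and drift across your gates.

With 300 cells, you are comparing about 48 positive events with 21 per mouse, which is ample across ten animals per group and a repeat cohort. Matched harvest times deal with daily rhythms. Unchanged numbers are no contradiction either, because a slowdown developing within one day need not shrink the pool noticeably.

I would conclude that a 24-hour fast reduces proliferation of these phenotypically defined uncommitted progenitors, cutting the share in S phase by a little over half. I am fairly confident of that reading and would not hold it back for another experiment. Just keep the claim to DNA synthesis at the time sampled, since these data do not tell you whether fasting acts directly on the cells or changes their later output of mature ILCs.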